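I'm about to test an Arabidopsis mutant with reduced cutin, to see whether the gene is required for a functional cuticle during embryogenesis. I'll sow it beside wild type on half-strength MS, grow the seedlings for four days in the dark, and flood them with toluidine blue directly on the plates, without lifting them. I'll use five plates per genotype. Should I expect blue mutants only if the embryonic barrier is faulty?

Best answer: People often worry about forceps wounds letting dye in, but flooding untouched seedlings avoids that. What limits your prediction is the stretch of growth separating the event from the observation. Two histories can end in the same state: something never worked, or it worked until conditions became more demanding. Looking only at the end makes them indistinguishable.

So no, you could get blue mutants either way. Between embryogenesis and your stain, the seedling enlarges enormously, which is a possible, though unproven, reason why a weak cuticle gives out. Cutin-deficient seedlings can be plainly leaky when the embryos look like wild type in the same dye. There is too little evidence to give you odds, but the error would be to declare an embryonic requirement that your plants may not have.

To tell the histories apart, stain the embryos themselves. Label flowers on opening, and dissect both genotypes when the embryos have expanded to fill the seed but are still immature. Expect wild type to turn blue as well if you go too early, since its permeability starts dropping only around mid torpedo, well after the cuticle looks finished. Place undamaged, stage-matched embryos in baskets, give them a minute in 0.05% toluidine blue with 0.4% Tween 20, and rinse five times. Examine plenty, as perhaps only half will stain even with a real defect. Conclude that the embryonic barrier is faulty only if mutant embryos take up dye that wild-type embryos largely exclude.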